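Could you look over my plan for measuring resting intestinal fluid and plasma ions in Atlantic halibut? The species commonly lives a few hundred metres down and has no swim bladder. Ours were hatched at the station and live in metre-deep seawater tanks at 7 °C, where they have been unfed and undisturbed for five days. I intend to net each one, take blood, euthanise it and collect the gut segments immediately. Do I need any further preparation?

Go ahead and sample immediately. Gut fluid becomes suspect when fish are hauled from depth, because the ascent probably pushes seawater into the intestine and mimics an absorption gradient. Such fish need to recover first. Yours have spent their lives in shallow tanks and are already rested and fasted, so there is no ascent to recover from.

Net them one at a time, draw blood promptly, and keep the segments separate. Remove solids, process all samples alike, and report the results as resting values under your rearing conditions.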